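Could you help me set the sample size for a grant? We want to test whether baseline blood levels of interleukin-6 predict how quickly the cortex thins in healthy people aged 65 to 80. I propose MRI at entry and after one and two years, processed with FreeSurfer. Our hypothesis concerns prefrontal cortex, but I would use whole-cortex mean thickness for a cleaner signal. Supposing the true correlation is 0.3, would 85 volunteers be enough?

Each thinning rate comes from a line fitted through a few imperfect measurements, so rates differ between people through both biology and error. Over two years, error dominates. Expect reliability of roughly 0.25, which halves your correlation, because correlations shrink by the square root of reliability. You would need about four times your proposed sample.

Whole-cortex thickness won't rescue this, since its change is about as reliable as a typical region's, or slightly more so. Duration matters far more. Average reliability reaches roughly 0.5 at four years, 0.7 at six and 0.8 at eight, and a little less with only three scans. Plan as follows.

1. Keep prefrontal thickness as the outcome, since it matches your hypothesis.
2. Use FreeSurfer's longitudinal stream. It adds about 0.25 over cross-sectional processing, and the figures above already assume it.
3. Pool comparable cohorts, keeping people with at least four scans over more than four years. Express their prefrontal slopes in percent per year, adjust for age, sex, cohort and scanner, and take the variance, S. Leftover noise raises this somewhat, and selective dropout can lower it.
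4. Obtain rescans made on separate days, and halve the variance of their percentage differences to get E.
5. For each possible schedule, sum the squared deviations of scan times, in years, from their mean to get T. Yours gives 2, whereas years 0, 2, 4 and 6 give 20.
6. Calculate reliability as S/(S + E/T), which assumes linear change and independent errors.
7. Multiply 0.3 by the square root of that reliability, and power the study for the result.

At a reliability of 0.7, the target correlation is about 0.25, requiring roughly 125 completers for 80% power at a two-sided 5% level. Write the grant for at least six years, substitute your calculated reliability, and recruit enough extra volunteers to cover dropout.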